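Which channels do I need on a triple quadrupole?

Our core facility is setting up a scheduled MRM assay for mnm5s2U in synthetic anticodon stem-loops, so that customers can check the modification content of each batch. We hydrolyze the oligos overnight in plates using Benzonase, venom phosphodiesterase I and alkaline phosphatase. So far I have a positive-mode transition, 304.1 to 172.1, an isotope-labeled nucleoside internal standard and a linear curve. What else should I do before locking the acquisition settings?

Look for a precursor near m/z 458.1 first. That digestion can release some mnm5s2U as an unidentified product 154 Da heavier, and MRM will leave no record of it unless you ask. A good batch could then appear undermodified. Your internal standard corrects the free nucleoside's signal, but it cannot follow material diverted during cleavage from RNA.

1. Inject a digest with scheduling turned off. Monitor 304.1, 458.1 and 610.1, the last being a resistant dinucleotide with the neighboring uridine. The three need not share a retention window.

2. Collect product-ion spectra for the heavier precursors. Look for modified-base fragments, such as 172.1, and optimize transitions from what you observe. Do not assume they lose 132 Da as the nucleoside does.

3. Examine isotope patterns and make sure a well containing only enzymes lacks the peaks. If you can borrow an accurate-mass instrument, begin at 458.1 ± 0.2 and tighten afterward, since only the nominal shift is known.

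4. Give every confirmed form a channel. Convert each area with that transition's own response factor and add the three amounts. Your curve supplies just one factor. Fragmentation efficiencies can differ considerably, so mark any sum based on a shared factor as semiquantitative.

5. Lay out a plate with several enzyme loadings and incubation times, and see whether the sum is constant. Expect strong digestion to leave several percent dinucleotide or less. Do not use that as your acceptance criterion, because its cleavage apparently also makes the +154 product. Ideally, include a known amount of an independently characterized modified oligo.

6. Keep the single-channel assay if the other forms prove negligible. If they are substantial and you cannot calibrate them, validate a different hydrolysis or certify only a minimum content or detection.

The evidence is qualitative and comes from negative-mode work in one laboratory. Verify it on your instrument, apply no blanket multiplier, and recheck whenever you change enzymes.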